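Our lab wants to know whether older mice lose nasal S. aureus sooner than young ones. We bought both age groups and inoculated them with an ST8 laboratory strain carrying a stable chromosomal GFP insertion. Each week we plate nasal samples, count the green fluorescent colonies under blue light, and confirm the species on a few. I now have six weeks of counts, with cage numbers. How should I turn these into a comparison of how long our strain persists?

You can analyze the counts as they stand. With purchased mice, attribution is a concern when colonies are identified only by species or MLST. The animals may have brought their own S. aureus, even an ST8 strain, which would keep cultures positive in the absence of the inoculum. You counted colonies expressing a stable GFP marker that natural residents lack, so your readout already identifies your strain and needs no further typing.

1. Convert the fluorescent counts to CFU per sample and state the detection limit.

2. Apply one definition of clearance to both groups, such as two consecutive samples without fluorescent colonies.

3. Plot the proportion still carrying the strain each week, treating mice that have not cleared by week six as censored.

4. Compare time to clearance between ages with a survival model suited to weekly sampling, allowing for clustering by cage.

5. Show individual burdens on a log scale, marking samples below the detection limit.

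Report the age effect with its confidence interval, and describe it as a comparison of the persistence of the inoculated strain.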